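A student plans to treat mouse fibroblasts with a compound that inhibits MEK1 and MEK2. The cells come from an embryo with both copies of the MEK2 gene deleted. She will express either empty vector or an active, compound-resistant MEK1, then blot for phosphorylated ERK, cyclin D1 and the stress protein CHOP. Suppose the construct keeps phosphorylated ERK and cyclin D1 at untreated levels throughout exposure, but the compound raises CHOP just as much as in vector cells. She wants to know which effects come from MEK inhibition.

**1. What would most people try first, and how is it done?**

They would compare the compound's effect with and without the construct, and that is the right analysis here. Run four groups: vector with vehicle, vector with compound, active MEK1 with vehicle and active MEK1 with compound. Harvest them together. Normalize phosphorylated ERK to total ERK, and normalize cyclin D1 and CHOP to the loading control. Within each biological replicate, divide each treated value by its matching vehicle value. Then compare those ratios between vector and MEK1 cells. A ratio that returns toward one indicates rescue, while an unchanged ratio means that the effect persists despite restored MEK activity.

**2. When does that comparison mislead, and does it here?**

It misleads when a treatment inhibits several isoforms and an output needs one that the construct does not replace. In cultured pancreatic cancer stem-like cells, for example, survivin depends mainly on JNK2, and active JNK1 does not stop dexamethasone from lowering it. With two isoforms present, a partial rescue calls for knocking down each one separately.

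These fibroblasts, however, have no MEK2. Of the compound's two intended targets, only MEK1 is there to be inhibited, and MEK1 is what the student supplies. Whether the two kinases share or divide their jobs in normal cells makes no difference. The compound cannot raise CHOP by inhibiting a protein that the cells lack.

**3. What should she conclude?**

The restored ERK phosphorylation shows that the construct keeps the pathway running in the compound's presence. Cyclin D1 recovers along with it, whereas CHOP rises regardless. She should attribute the cyclin D1 decrease to MEK1 inhibition and report the CHOP increase as a separate action of the compound.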